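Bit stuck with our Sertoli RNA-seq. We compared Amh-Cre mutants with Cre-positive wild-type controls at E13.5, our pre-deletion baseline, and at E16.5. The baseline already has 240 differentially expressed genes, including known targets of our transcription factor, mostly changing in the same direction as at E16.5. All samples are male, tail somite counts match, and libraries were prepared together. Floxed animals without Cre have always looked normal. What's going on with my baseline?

Most likely E13.5 isn't pre-deletion. Amh-Cre can recombine in essentially all Sertoli cells by E12.5, and a short-lived protein can be gone about a day later, so known targets moving in the E16.5 direction fit an early knockout effect. Commonly quoted onsets of E14 to E15 only mean that deletion has happened by then. Timing differs between labs and may depend on the line, background and allele, so confirm it in your mice.

I'd check these in order:

- Look for early deletion in your existing reads. Compare coverage of the floxed exons with the rest of the transcript, and look for junctions skipping them, since total gene counts can hide the loss. Confirm with recombination PCR on sorted Sertoli cells or protein staining at E12.5 and E13.5, remembering that protein outlasts excision.
- Check for an inherited deleted allele by PCR on tail DNA. Flox/null mutants, whether by design or germline recombination, could show a dosage effect before Cre acts. If so, rebreed from verified parents.
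- Consider a hypomorphic floxed allele, particularly if it retains a neo cassette. Normal-looking animals make this less likely but can still have altered expression. Test a few targets by qPCR in Cre-negative floxed and wild-type testes.

Also check that samples don't cluster by litter or sort purity, especially if the controls come from a separate colony.

If deletion is already underway, keep E13.5 as your early response time point, which may be enriched for direct targets. For a true baseline, E12.5 may be too late, so try E11.5 gonads, sexed by PCR, and verify that the allele is still intact.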